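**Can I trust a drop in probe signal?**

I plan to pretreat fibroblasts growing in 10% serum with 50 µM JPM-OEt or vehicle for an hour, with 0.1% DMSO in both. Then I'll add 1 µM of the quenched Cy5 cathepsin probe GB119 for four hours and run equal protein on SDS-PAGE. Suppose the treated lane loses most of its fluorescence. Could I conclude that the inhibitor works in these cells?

**Best answer**

Solvent effects are the usual worry, but your DMSO is matched.

You are reading a whole reagent's signal as the work of one part, which misleads when the remainder generates substantial signal itself. In malaria parasites, for example, the DNA-binding protein TetR can activate a reporter without the test domain attached to it.

Non-quenched Cy5 cathepsin probes have that problem. They label serum albumin without their warhead, giving a strong 66 kDa band that survives SDS-PAGE, even with the inactive amide. That background makes inhibition look weaker.

But you are using GB119, whose albumin signal is only weak, apparently because albumin doesn't release the quencher. So yes, your conclusion would hold. Run the comparison as planned, expect mainly cathepsin L within the 24–35 kDa region, and report its suppression by JPM-OEt.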